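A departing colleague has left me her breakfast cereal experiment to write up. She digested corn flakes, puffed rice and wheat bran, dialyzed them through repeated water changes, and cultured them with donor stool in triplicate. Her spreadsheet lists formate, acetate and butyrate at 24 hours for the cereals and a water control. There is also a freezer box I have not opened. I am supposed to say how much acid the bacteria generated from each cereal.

My answer depends on that box. Cereal acids may have outlasted all those water changes, and subtracting the control would credit them to the bacteria. Formate could even have dropped from a high start while staying above the control. Her triplicates cannot settle this, because carryover can be very consistent.

I will look first for supernatants spun down and frozen right after inoculation. I need them for every vessel, and I must confirm that her water control underwent digestion and dialysis too. If they exist, I will assay them and see how far each cereal started from the control for each acid. I will not share a baseline between cereals.

Next I will look for unused digest, medium and inoculum. Multiplying a digest's acid concentration by its share of the culture volume, then adding the medium and inoculum contributions, predicts the starting level. That checks any measured baselines and estimates missing ones. Remaking the digests is less dependable, since a new batch may retain different amounts.

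With baselines in hand, I will subtract each vessel's start from its finish, then deduct the average control change. I will present that effect with its replicate uncertainty and the starting levels, marking any estimates. Only if measured starting differences are trivial relative to the effect would the final gap alone suffice. Acid retention is too sparsely documented for me to assume its size.

I will also assay any intermediate samples, or collect them at 5, 10 and 16 hours in a rerun, to catch an early formate peak. Even then, I am measuring production minus consumption.

Should no baseline be recoverable, my write-up will list 24-hour concentrations only. It will say that I cannot distinguish acid made from acid carried in, and it will not order the cereals by production.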